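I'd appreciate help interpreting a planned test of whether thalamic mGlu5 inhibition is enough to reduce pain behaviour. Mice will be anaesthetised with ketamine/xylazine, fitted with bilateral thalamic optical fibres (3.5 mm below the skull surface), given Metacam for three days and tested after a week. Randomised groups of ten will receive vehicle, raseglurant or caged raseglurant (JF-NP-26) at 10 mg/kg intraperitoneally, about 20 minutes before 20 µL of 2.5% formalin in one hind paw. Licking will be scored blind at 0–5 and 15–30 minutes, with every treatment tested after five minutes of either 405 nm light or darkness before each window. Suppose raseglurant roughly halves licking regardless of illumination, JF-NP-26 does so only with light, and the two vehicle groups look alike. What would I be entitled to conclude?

Let's draw three treatments across the board and two lighting conditions down it. The matching vehicle groups tell us that light alone, including any heating, does not appreciably change licking. Raseglurant works equally in both rows, so light does not alter the response to active drug. JF-NP-26 does nothing in darkness, so spontaneous uncaging is too slight to matter. We need compound and light together.

Now we might worry that fibres injure a pain relay, or that the surgery and its drugs change sensitivity. But every group has the same implants, the anaesthetic is long gone, and Metacam has had about four days to clear. We also retain a formalin response that raseglurant can halve. To explain our pattern, surgery would have to reduce licking only in illuminated mice given the caged compound, and there is no good reason for that.

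Could drug released in the thalamus act elsewhere? Light at 405 nm fades steeply in brain, confining most uncaging to roughly a millimetre or less from each tip. Some compound will be uncaged in passing blood, but as a rough estimate, only tens of microlitres cross that region in ten minutes, against a blood volume of around two millilitres. That is far too little to reproduce a systemic 10 mg/kg dose. Some diffusion into neighbouring tissue is plausible, which limits how precisely we can name a nucleus.

With the tips confirmed in the thalamus, we can conclude that local release of this mGlu5 inhibitor is sufficient to roughly halve formalin-evoked licking in whichever phases show the effect. That supports your hypothesis. It does not establish that systemic raseglurant works solely through the thalamus, or that the benefit extends to chronic pain.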